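Calcium precipitation is meant to collect alginate, a gelling polymer, from seaweed extract so that you can weigh it. But other material comes down as well, including fucose-rich polysaccharide. After a mild extraction, calling the pellet alginate can greatly exaggerate your yield. You have to analyse its sugars.

Now take the enzyme Sirt4, which strips chemical groups from peptides. We follow it by the nicotinamide released from its cofactor. Yet one modified peptide also provokes cofactor breakdown without being converted, and a peptide-free blank misses this. In both cases, something else adds to a number bearing the target's name.

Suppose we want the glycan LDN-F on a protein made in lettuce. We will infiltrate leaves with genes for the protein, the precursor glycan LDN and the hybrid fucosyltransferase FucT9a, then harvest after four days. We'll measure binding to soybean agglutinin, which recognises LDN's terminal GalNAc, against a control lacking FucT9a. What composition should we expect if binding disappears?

The drop in binding is our pellet weight, or our nicotinamide. Some of it represents the intended reaction, in which fucose masks GalNAc. But a branch lacking GalNAc won't bind either, and if the added enzyme encourages such branches, our control misses them just as the Sirt4 blank does. We would announce complete conversion while holding a mixture.

That mixture is real in Nicotiana benthamiana. There, FucT9a makes limited LDN-F and considerable fucosylated terminal GlcNAc, whereas schistosome FucTD and FucTE suppress binding while making mostly LDN-F. For lettuce, we have grounds for suspicion only.

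So run FucTD alongside, and blot both preparations for LDN-F. Release the glycans with PNGase A, and take mass spectra before and after removing unfucosylated branches with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. Both fucosylated products resist, separated by the 203 daltons of GalNAc. Estimate each as a share of total glycan intensity after digestion.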